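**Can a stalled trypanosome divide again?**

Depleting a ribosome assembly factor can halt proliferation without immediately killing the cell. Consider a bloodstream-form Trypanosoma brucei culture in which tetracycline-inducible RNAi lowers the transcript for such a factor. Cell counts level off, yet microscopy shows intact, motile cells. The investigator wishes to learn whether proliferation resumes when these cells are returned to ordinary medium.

Most workers would apply the customary 1 µg/ml tetracycline and then wash. Carryover from this excess may prolong silencing and disguise a reversible arrest. Instead, titrate doxycycline in roughly threefold steps on both sides of 300 pg/ml, using tetracycline-free serum. Adopt the lowest concentration that consistently reproduces the fully induced growth curve. Although potent, doxycycline at such levels can be removed well enough for recovery. Tetracycline requires about 2 ng/ml and appears more variable. The evidence for these values is narrow, so each clone needs its own titration.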